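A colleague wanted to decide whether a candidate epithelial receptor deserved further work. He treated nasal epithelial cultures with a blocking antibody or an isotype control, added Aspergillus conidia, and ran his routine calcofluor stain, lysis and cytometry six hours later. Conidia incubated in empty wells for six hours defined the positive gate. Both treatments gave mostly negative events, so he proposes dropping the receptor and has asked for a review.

These readings cannot rule the receptor out. Conidia that remain on the epithelial surface can lose brightness relative to those in empty wells, so both treatments could appear mostly internalized even if the antibody stopped entry entirely.

He should repeat both arms with prelabeled conidia, fix them, and stain host membranes with fluorescent wheat germ agglutinin. Confocal stacks covering the whole cell height will show which conidia are surrounded in every direction. The decision should rest on those conidia as a percentage of all cell-associated conidia, compared across three independent experiments.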